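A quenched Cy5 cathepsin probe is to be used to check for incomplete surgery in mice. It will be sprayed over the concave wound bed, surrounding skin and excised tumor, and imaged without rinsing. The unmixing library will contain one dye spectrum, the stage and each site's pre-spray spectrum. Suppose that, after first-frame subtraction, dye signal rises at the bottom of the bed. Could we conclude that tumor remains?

Native tissue fluorescence is the first suspect, but each site's own spectrum is already accounted for. More troubling is that unreacted material is free to move within the measured area. Any second source of similar light is mistaken for the target wherever it happens to lie. In insect springs, for instance, blue-glowing cuticle is easily mapped as the blue-glowing protein resilin.

The second source here is intact probe, which emits weakly and runs downhill. First-frame subtraction removes only what was there initially, so later accumulation looks like activation. A clean bed could be called positive, and the conclusion does not follow.

To resolve the case, use the fact that intact and activated probe can have distinguishable spectra. Sample the former on skin immediately after spraying, and the latter on known tumor at full activation, roughly 30 minutes later. Correct both for autofluorescence, verify that they differ, and unmix them as separate components. Pooling should appear in the intact channel. Suspect residual tumor if the activated channel rises, and confirm in parallel animals that an inhibitor suppresses that rise.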